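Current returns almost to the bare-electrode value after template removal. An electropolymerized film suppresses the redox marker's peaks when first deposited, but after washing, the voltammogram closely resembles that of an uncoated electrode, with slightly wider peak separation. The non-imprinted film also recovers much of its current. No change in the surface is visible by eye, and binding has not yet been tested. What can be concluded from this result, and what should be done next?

The wash has most likely stripped the film or made it porous. The non-imprinted film has no template to lose, so its recovery means the returning current cannot be taken as evidence of imprinted cavities. Slightly wider peak separation fits residue, a leaky coating or a usable film that barely hinders this particular marker, and films this thin are often invisible.

1. Wash a bare electrode identically, to see whether the wash alone explains the wider separation.
2. If your marker is a neutral ferrocene or hexaammineruthenium, retest with ferricyanide. A thin film, particularly an anionic one, may pass those markers after washing yet still hinder ferricyanide, and only a hindered marker can report binding.
3. Check whether polymer remains, using its own redox response if it has one, XPS, or AFM across a scratch. Marker peaks alone cannot distinguish a porous film from a missing one.
4. Try milder extraction on fresh imprinted and control films, starting with buffer, then 10–20% ethanol, measuring at 1, 5, 15 and 30 minutes. Aim for a stable imprinted current clearly below the bare value while the control stays mostly blocked.
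5. If the film detaches, improve electrode cleaning and try anodic pretreatment on carbon or an aminothiophenol anchor on gold. If it remains but leaks, double the deposition cycles or slow the scan.
6. Test rebinding on both films, including blank incubations to measure drift. Include the existing electrodes at one high concentration, since they may still bind.

If no wash or marker distinguishes the two films, switch to a more compact polymer, such as poly(o-phenylenediamine).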